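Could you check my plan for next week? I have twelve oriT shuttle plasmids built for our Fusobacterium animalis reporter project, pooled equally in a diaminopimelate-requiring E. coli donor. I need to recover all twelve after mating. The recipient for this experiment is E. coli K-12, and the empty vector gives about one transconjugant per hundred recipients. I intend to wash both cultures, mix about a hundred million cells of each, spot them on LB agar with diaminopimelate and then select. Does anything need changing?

Colonies appear when recipients acquire and maintain a plasmid, so the expected yield is the recipient count multiplied by the transfer efficiency. That product becomes limiting when F. animalis is the recipient, at only 10^-8 to 10^-7 per untreated cell. There you would prepare billions of cells and try 15 minutes in 12% ethanol, followed by a wash.

Your recipient, however, is K-12, and your efficiency is around 10^-2. A hundred million cells should give about a million transconjugants. Recovering twelve equally abundant plasmids with 95% probability takes only 12 × ln(240), or about 66 independent events. You need neither a pretreatment nor larger cultures.

Go ahead as planned. Wash away the antibiotics, mix, spot and incubate at 37°C for the time you used with the empty vector. Resuspend the spot and plate serial dilutions on selective agar lacking diaminopimelate, which prevents donor growth. Genotype about 96 well-separated colonies to allow for slight unevenness in the pool, and freeze a verified clone of each plasmid.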